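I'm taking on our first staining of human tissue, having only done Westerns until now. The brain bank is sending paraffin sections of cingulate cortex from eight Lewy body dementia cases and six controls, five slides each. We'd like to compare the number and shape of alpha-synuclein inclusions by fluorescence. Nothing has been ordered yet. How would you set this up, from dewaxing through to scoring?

I'd stain for phospho-Ser129 alpha-synuclein with a far-red secondary, since it picks out pathology over normal synaptic protein and avoids the worst autofluorescence. Order a rabbit monoclonal such as EP1536Y, an Alexa Fluor 647 secondary, DAPI, TrueBlack lipofuscin quencher and an aqueous antifade mountant. Ask the bank for charged slides, fixation times, postmortem intervals and spare positive sections for practice. Then use three slides per donor for scoring, one without primary and one in reserve.

Bake at 60°C for an hour, dewax in xylene three times for five minutes in a hood, and rehydrate through 100%, 95% and 70% ethanol to water. Heat in pH 6 citrate at about 95°C for 20 minutes and let the slides cool in it. Don't let them dry afterward. On the spares, compare primary at 1:500, 1:2,000 and 1:5,000, adding five minutes in 80% formic acid if staining is weak.

Block for an hour in 5% serum from the secondary's host with 0.1% Triton, then apply primary overnight at 4°C in a humid box. Wash three times in PBS, give secondary at 1:500 for an hour, and add DAPI. Wash, apply TrueBlack for 30 seconds, rinse without detergent and mount. Quenching matters because lipofuscin in aged neurons can pass for inclusions. Include cases and controls in every batch.

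Code the slides and scan at 20x with fixed settings. In QuPath, outline gray matter consistently, including layers V and VI, where Lewy bodies concentrate. Report Lewy bodies per square millimeter and neurites as area fraction, checking the detection against some hand counts. Measure area, circularity and aspect ratio on systematically sampled 60x confocal images. Treat each donor as one observation. Controls will probably have few or no inclusions, so shape will mainly be a comparison among cases.

If autofluorescence defeats the pilot, switch to DAB, which is robust for counts and outlines, though less convenient for double labeling.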